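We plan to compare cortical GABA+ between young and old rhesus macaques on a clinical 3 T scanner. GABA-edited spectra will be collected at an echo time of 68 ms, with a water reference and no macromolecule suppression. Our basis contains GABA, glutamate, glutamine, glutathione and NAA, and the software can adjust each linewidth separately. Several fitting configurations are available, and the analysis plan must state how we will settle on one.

An edited spectrum is the difference between scans acquired with and without a selective editing pulse. That pulse also affects macromolecules, so the surviving 3.0 ppm peak contains their signal along with GABA. Our present basis describes only the GABA part.

In human brain spectra acquired this way, a freely broadening GABA component can stretch across a separate feature at 3.2 ppm. The residual then looks clean, yet the estimates can follow grey matter fraction less well than those from untidier fits. This is known for one fitter's defaults in humans, so we will treat it as a risk in macaques and look for it directly. Configurations will not be ranked by residual size alone.

First, every candidate basis will receive a macromolecule component, a 3.0 ppm Gaussian with a full width at half maximum of 14 Hz, scaled to two protons. The outcome for each animal will be this component plus GABA, referenced to water. The addition repairs tracking for the affected fitter in human data, but it does not always stop the broadening.

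Second, we will plot the mean spectrum between 2.8 and 3.4 ppm with the fitted components, baseline and residual superimposed. This plot will carry the most weight, because it shows which signal is being counted as GABA+.

Third, a peak extending over 3.2 ppm will prompt a refit of about 20 spectra, drawn from both ages, with an upper limit on linewidth. A baseline climbing into the peak will prompt a trial with greater stiffness. We will compare the order of the animals and the shift in each age group.

We will adopt a configuration that shows neither fault. A uniform change of scale will leave the age comparison standing. If animals change order or the age groups shift unequally, we will refit every spectrum with that configuration and present both analyses.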